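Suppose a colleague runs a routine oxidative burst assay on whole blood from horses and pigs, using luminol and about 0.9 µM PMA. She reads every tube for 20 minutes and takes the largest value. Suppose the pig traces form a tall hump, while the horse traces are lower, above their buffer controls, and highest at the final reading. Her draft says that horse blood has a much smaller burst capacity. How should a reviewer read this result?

The data show that the horse blood responds, but they do not measure its capacity. A maximum at the final reading means that no peak has been captured. Under these conditions, horse whole blood peaks at around 50–60 minutes, so the draft compares the top of the pig response with the early climb of the horse response. Both the horse peak and its total output are underestimated, and extrapolation cannot recover them.

She needs fresh blood. Both species should be read every 5 minutes with buffer controls, with the tubes kept dark at 37.5 °C between readings. Ninety minutes is a workable duration, though not a proven optimum, and she should continue if the slowest trace has not turned downward. She can then compare peak height, time to peak and area under the curve.

She should also avoid attributing the delay to slower horse neutrophils, since the PMA dose, warming or handling could be responsible. The reviewer should ask her to withdraw the claim about capacity until she has complete curves.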